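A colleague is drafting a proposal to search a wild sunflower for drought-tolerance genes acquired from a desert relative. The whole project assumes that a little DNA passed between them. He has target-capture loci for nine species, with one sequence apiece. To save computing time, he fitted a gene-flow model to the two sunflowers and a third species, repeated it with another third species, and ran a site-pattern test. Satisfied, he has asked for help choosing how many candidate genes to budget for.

Hold the gene budget until the transfer has been tested with all nine species, both with and without the other major gene flow in the group. At a few percent introgression and one sequence per species, either choice can reverse a decisive bpp result. His checks could all agree and still leave that problem hidden.

He should begin the slow nine-species runs now, fixing the tree and dividing the loci randomly in two. Next he should find the large events, considering ancestral and sister lineages too. Sets of about five species that include those lineages should also be fitted with the events present and absent.

For every fit and direction, he should put a uniform prior on the introgression probability φ and divide 0.01 by the posterior probability that φ<0.01, then repeat with 0.001 in both places. This Bayes factor must remain above 100 across sets, models and halves.

If verdicts differ, the proposal should call the transfer unresolved, since no particular run is known to be correct. It should then budget for phased sequences and more recipient plants, a reasonable but untested remedy.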